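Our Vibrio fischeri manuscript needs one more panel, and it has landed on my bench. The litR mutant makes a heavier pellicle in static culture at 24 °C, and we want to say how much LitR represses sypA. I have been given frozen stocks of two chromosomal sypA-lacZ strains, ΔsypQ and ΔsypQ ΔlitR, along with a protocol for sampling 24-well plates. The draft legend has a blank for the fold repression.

Fill that blank using wild type and ΔlitR with the syp locus intact. Losing sypQ can make LitR look like a twofold repressor when its effect is otherwise slight, although both strains carry the deletion. The mechanism is unknown, and clumping errors aren't fully excluded. I'll grow all four strains statically at 24 °C, since shaking can hide the effect, and disperse pellicle and liquid together before assaying. The legend gets the intact ratio, its confidence interval and the absolute difference. Comparing it with the ΔsypQ ratio separately tests for genetic interaction.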